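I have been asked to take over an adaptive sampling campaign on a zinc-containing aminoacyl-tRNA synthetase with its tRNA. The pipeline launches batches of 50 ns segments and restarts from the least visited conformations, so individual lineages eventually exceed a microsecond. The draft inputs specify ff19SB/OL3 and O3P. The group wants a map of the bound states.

Short segments will not protect me, because each inherits its parent's coordinates. Polarizable O3P with this force field can disorganize protein loops, termini and metal sites over hundreds of accumulated nanoseconds. Worse, my pipeline would see each damaged structure as novel and give it more computing time.

I will rebuild with fixed-charge water, matching ions and bonded zinc. One campaign will use ff19SB/OL3 in OPC and another ff14SB/OL3 in SPC/E, each preceded by about four ordinary 500 ns runs. I need both because tRNA depends on tertiary contacts, which OPC can disrupt at later times, possibly along with the interface.

After every round, I will plot interface contacts, tRNA elbow contacts, zinc distances and separate protein and RNA RMSDs against total lineage time. Before accepting a new state, I will view it and check whether its principal component loadings just describe a peeling terminus.

The evidence comes from few complexes, and staying folded does not prove accuracy. Any opened state found in only one setup stays provisional until solution measurements support it.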